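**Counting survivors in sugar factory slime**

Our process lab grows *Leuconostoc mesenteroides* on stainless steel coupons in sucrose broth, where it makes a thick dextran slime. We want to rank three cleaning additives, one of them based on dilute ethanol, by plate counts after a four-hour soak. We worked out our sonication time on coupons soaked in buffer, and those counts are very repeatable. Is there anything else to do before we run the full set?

Choose your sonication time on whichever treated coupons are hardest to disperse, and then give that time to all coupons, including the buffer controls.

Repeatable control counts do not tell you how slime behaves after an additive. A clump of many live cells produces a single colony, so an additive that makes the slime more cohesive could win your ranking without killing much.

The reason to suspect this comes from *Streptococcus mutans*, another glucan producer. Stressors such as caffeine and xylitol can make its established biofilms resist sonication within four hours, apparently by inducing a surface protein that binds the existing glucan. Ethanol also makes its cells clump with dextran. The evidence is limited to one strain background in vitro, so you need to test whether *Leuconostoc* does anything similar.

1. Soak extra coupons in each additive and in buffer, using the real concentrations and contact time. Rinse or neutralize them as you will in the main run.
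2. Sonicate each condition for 4, 8, 12 and 16 bursts of 10 seconds, with 10-second rests and ice cooling. Hold volume and amplitude constant, and shift the range if your instrument requires it.
3. Image a minimum of three fields from each suspension in transmitted light.
4. Calculate aggregated fraction = area of objects larger than two cells ÷ total cell area. Take thick clumps seriously, because a flat image underrepresents them.
5. Pick the fewest bursts that break up the most resistant condition, and confirm that the fraction is about equally low in all four.
6. Plate buffer controls at both the original and the chosen duration. If the longer one lowers counts, sonication is costing viability, so adjust cooling or amplitude and repeat the pilot.

If you also care whether an additive toughens the deposit, give separate coupons the mild routine that only just disperses controls, and score the aggregates that remain.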